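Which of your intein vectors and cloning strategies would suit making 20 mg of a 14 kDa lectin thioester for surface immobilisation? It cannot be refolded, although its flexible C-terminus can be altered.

I don't supply vectors myself, but my first choice would be NEB's pTXB1, which gives lectin fused to the Mxe GyrA intein and a chitin-binding domain. Clone between NdeI and SapI, or use Gibson assembly, with no stop codon. Add a short glycine/serine spacer to keep the binding site clear of the surface, and end it in glycine, which tends to resist cleavage in the cell and ligates quickly. Glycine doesn't release well with thiol in every construct, so check the beads for uncleaved fusion and make a backup ending in alanine, methionine or tyrosine. Avoid aspartate, which cleaves in the cell, and proline, valine and isoleucine, which ligate slowly.

Since you can't refold, screen 50 mL cultures for solubility, cleavage and sugar binding first. Induce BL21(DE3) at an OD600 of 0.6 with 0.2 to 0.4 mM IPTG, overnight at 16 to 18 °C. The lectin is only a third of the fusion, so allow about 100 mg of precursor, provisionally 5 to 10 litres and 50 mL of chitin resin.

Lyse in 20 mM HEPES, 500 mM NaCl, pH 7, without DTT or mercaptoethanol. Cleave on the column with 200 mM MESNA in strongly buffered HEPES, pH 7.4, for 16 to 40 hours, at room temperature if tolerated. Confirm the thioester by mass (124 Da above the free acid), exchange into pH 6 buffer and freeze. To immobilise it, incubate overnight at pH 7 with 20 mM MPAA on a surface bearing cysteine with its amine and thiol free.

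If the lectin binds GlcNAc or chitin, replace the chitin-binding domain with a His tag. If it needs disulfides, try SHuffle cells and check that activity survives MESNA. Poor solubility or cleavage would send me to the Sce VMA intein in pTYB1. Should thiols inactivate it, sortase coupling gives the same orientation without a thioester.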